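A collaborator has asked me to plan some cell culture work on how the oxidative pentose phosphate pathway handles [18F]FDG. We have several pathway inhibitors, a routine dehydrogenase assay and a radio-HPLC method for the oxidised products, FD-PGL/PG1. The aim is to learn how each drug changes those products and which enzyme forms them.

FDG metabolites need not follow a drug's effect on glucose-6-phosphate oxidation, even in sign. DHEA and G6PDi-1 inhibit that reaction but can leave cells with more tracer and more FD-PGL/PG1. Depleting G6PD can do the opposite to the metabolite, with H6PD depletion having almost no effect. An inhibitor panel alone could therefore send me to the wrong enzyme.

The core of my plan will be one knockdown per enzyme, timed by immunoblots of both, at around 72 hours. Attribution will require a smaller peak than in matched controls.

For the drugs, I'll extend the routine assay to FDG-6-phosphate, running each substrate with and without compound. I'll also give cells two unrelated inhibitors, separately, an hour before tracer.

All cultures get an hour's labelling at 1 g/L glucose and extraction in cold 3:1 methanol and buffered saline. Each peak's share of the summed areas, multiplied by uptake per cell, estimates its amount.

The literature isn't unanimous, so I'll measure the direction afresh for every drug and cell model.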